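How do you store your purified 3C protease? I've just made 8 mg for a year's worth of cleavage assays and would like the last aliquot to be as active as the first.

I'd flash-freeze it in single-use aliquots and keep them at -80 °C, where 3C should hold its activity well for a year. A good buffer is 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA, 1 mM fresh DTT and 20% glycerol. The reducing agent matters because the catalytic cysteine oxidises. If your assays use nickel tips or resin, leave out the EDTA and replace the DTT with 0.5 mM TCEP.

Dialyse or desalt away any imidazole, adjust to 1 to 2 mg/mL, and spin out aggregates. At 2 mg/mL you'll have 4 mL, enough for 80 aliquots of 50 µL, though smaller ones are better if you need little per day. Freeze them in liquid nitrogen and split them between two freezers if you can.

Thaw each one quickly, keep it on ice, and discard the leftovers. Make working dilutions fresh, with 0.01% Tween 20 to limit losses to plastic.

For frequent tag removal, a stock in 50% glycerol at -20 °C is handier because it stays liquid, but I'd trust -80 °C more for comparing rates across a year.

Run a short cleavage time course on your first thawed aliquot, using little enough enzyme that digestion is incomplete. Freeze some of that substrate too, so you can repeat the same check every few months.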